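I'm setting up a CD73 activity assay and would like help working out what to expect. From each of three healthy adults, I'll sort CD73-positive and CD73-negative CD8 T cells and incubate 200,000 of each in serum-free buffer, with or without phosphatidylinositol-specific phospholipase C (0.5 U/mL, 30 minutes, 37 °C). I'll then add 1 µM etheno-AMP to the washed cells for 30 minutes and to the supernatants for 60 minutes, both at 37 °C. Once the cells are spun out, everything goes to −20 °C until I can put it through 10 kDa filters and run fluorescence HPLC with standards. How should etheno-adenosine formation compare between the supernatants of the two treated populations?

CD73 is attached to the cell surface by a GPI anchor, which phosphatidylinositol-specific phospholipase C cleaves. The released enzyme remains active, so treating CD73-positive cells should move a substantial share of their activity into the supernatant. There it will dephosphorylate etheno-AMP to etheno-adenosine, which your HPLC will resolve from the substrate. The CD73-negative cells have very little enzyme to release.

Could something else make enough product to blur that comparison? Etheno-AMP is chemically stable near neutral pH, so an hour at 37 °C followed by freezing should cause negligible spontaneous hydrolysis. Alkaline phosphatase can hydrolyse it and is also GPI-anchored, but resting blood T cells carry little, and your buffer brings in no serum enzymes. Any activity from the phospholipase preparation or from handling would be shared by both populations. To mimic CD73, another enzyme would have to be abundant, released by the treatment and largely confined to the CD73-positive cells, which is implausible here. Your treated CD73-negative supernatant already shows how large the shared background is.

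The untreated supernatants should show little conversion, perhaps slightly more from the positive cells because of natural shedding. The washed positive cells should lose activity after treatment, although not necessarily all of it. With only 1 µM substrate, the most active samples may approach complete conversion, in which case the measured difference will understate the difference in enzyme activity.

In all three donors, expect much more etheno-adenosine in the supernatant of treated CD73-positive cells, with a corresponding fall in etheno-AMP. The treated CD73-negative supernatant should stay near background, with most of its substrate intact. The size of the gap will vary between donors, and you can reasonably attribute it to released CD73.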